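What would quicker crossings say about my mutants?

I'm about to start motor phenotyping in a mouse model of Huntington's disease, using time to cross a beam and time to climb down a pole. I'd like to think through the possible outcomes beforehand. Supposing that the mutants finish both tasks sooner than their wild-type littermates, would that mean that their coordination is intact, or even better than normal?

A completion time combines how fast a mouse travels with how long it stops, and it doesn't record how well the feet are placed. A short time might come from skill, but it might also come from sliding, or from heading straight for shelter while controls look around.

Impaired mice really can finish first. BACHD mice on FVB/N do so from 2 to 12 months, as do young N171-82Q mice, despite rotarod deficits. Findings vary from lab to lab, so check your own model, age and equipment with two-sided tests.

Record the runs, and score time, pauses, slips, slides and falls from coded videos. Test those same mice on the rotarod, because slip counts alone can miss a deficit. If the mutants are faster, reanalyze once without sliding trials and once with pauses subtracted. Losing the gap in the first analysis points to sliding, while losing it in the second means that controls pause more.

If your quick mutants make more errors or fall from the rod sooner, report them as impaired despite their speed.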